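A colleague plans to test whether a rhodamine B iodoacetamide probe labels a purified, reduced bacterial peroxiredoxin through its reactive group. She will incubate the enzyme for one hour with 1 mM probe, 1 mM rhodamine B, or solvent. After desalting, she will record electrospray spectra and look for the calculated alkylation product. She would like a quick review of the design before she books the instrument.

The design is sound. A dye-only control becomes suspect when the dye carries an aryl-type azide. A millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour, unaided by copper or alkyne, and gives products assigned as reagent addition minus N₂ and as sulfur loss. A control of that kind can make the fluorophore look reactive.

Here the control is rhodamine B, which has no azide and gives no adduct with that peroxiredoxin. The probe has no azide either. She therefore needs no replacement dye, separate azide test or nitrogen-loss search, and can follow her routine.

1. She should reduce the enzyme and remove the reductant just before use, since thiol reductants consume iodoacetamide probes.
2. She should split one preparation into the three samples, keeping protein concentration, buffer and solvent content equal. Any difference can then be traced to the added compound.
3. She should incubate all three for the same hour at the same temperature, protected from light as is usual for iodoacetamides.
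4. She should desalt them identically, which removes free dye and ends the exposure.
5. She should record the solvent sample first to establish the parent mass, followed by the rhodamine B sample and then the probe sample. That order keeps labeled protein from carrying over into the controls.
6. She should calculate the ordinary alkylation shift, in which the probe loses hydrogen iodide, leaving any counterion out of the sum. Multiples of that shift will show whether more than one site reacts.
7. She should compare the three spectra. A peak at the calculated shift that is confined to the probe sample supports labeling through the iodoacetamide group.

The plan is approved as written, with rhodamine B as the dye-only control, and she can book the instrument.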